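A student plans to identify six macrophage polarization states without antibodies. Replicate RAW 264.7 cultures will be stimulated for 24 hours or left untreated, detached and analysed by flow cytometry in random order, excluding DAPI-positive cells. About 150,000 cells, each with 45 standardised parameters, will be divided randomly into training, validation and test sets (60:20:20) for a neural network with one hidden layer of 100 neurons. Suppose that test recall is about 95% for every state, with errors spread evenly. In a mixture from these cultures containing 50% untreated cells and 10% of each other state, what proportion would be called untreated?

The split is made by cell, so cells from the same cultures appear in both the training and test sets. This could flatter performance on a new experiment if the network learned features peculiar to those cultures. Here, however, the mixture comes from the same cultures, which is exactly the population the test set represents. Random acquisition order also guards against instrument drift tracking any one state. The measured error rates therefore apply, and changing the proportions does not alter how a fixed classifier treats each cell.

With 95% recall and errors spread evenly, each state sends about 1% of its cells to each of the other five labels. In 10,000 cells, the 5,000 untreated cells yield 4,750 correct calls. The five stimulated states contain 1,000 cells each and contribute 10 false untreated calls apiece, adding 50.

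The total is 4,800, so about 48% would be called untreated. This is slightly below the true 50% because the large untreated group loses 250 cells to misclassification and gains only 50.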